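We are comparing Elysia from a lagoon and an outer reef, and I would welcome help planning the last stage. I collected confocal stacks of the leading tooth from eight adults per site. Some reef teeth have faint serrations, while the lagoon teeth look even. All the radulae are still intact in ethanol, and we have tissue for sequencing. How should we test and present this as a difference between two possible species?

A quick write-up would call the lagoon animals smooth when they may have denticles on teeth you never imaged. Edges can differ along one radula, and a used descending tooth may be denticulate behind a smooth leading tooth. Confocal sectioning does not fix that sampling gap, and its optical resolution may miss fine denticles.

First, transfer the radulae from both sites to scanning electron microscopy stubs, laying them sideways. Map the tooth positions from the leading tooth along each limb.

Next, and most importantly, inspect the full edge of every accessible, fully formed tooth in both limbs. Call each denticulate, smooth after tilting, or unscorable if obscured or broken. Tabulate denticulate over scorable teeth by animal and limb, and state your resolution.

Then compare sites. If an individual carries both states, publish both with their positions, and do not split the populations on denticulation alone. Too few radulae have been surveyed to predict how often that happens. Test the species boundary with your DNA, tooth tip shape, pericardium, dorsal sinuses and reproductive anatomy.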